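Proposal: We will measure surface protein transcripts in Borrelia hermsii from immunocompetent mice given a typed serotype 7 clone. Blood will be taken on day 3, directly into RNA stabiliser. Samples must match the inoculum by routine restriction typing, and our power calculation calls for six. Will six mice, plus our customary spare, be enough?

Review: RNA decay is the obvious concern, but collecting into stabiliser deals with it. The animal count also assumes that a clone will keep its identity while it multiplies. Where cells change type spontaneously, enough growth turns a clone into a mixture, even if nothing kills the original. In antibody-deficient mice sampled on day 10, most B. hermsii cultures should be expected to fail your criterion, and seven animals would leave you well short.

That outcome requires time for variants to reach detectable levels. You are sampling immunocompetent mice on day 3, the very conditions under which routine typing finds no switching. Rare variants may exist, but your criterion doesn't demand their absence. There is no reason to budget for rejected mixtures, so go ahead with six mice and the spare.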